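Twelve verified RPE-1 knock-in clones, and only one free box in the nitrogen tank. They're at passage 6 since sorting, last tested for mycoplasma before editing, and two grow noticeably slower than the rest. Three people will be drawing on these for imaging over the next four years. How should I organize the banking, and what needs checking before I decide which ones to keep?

I'd bank three good clones deeply and keep two vials of each of the others. Freeze two vials of all twelve now, in quarantine, then check:

- Test for mycoplasma first, ideally after a week without antibiotics.
- Compare localization, signal, fusion size, morphology and doubling time, using parental cells as the reference. Leave the slow pair as reserves, unless they are your only homozygotes, which could mean the tag impairs function.
- Karyotype and STR profile the finalists, and check their p53 response with nutlin-3.

Five master and twelve working vials per finalist, eighteen reserves and five parental vials fill 74 of 81 slots. Have everyone thaw only working stock, retire cultures after about ten passages, and refill from a master. Keep a shared log, and put one master of each in another tank.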